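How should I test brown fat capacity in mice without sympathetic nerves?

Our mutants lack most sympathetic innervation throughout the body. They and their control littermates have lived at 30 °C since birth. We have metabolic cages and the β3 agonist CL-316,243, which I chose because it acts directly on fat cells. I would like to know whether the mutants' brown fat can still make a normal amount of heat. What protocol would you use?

Most people would give pentobarbital for a quiet trace, then inject CL. In your mutants, that can make normal fat look badly defective. The likely reason is that anesthesia depresses oxygen delivery and they cannot compensate, so equal dosing and saline controls won't help. The evidence comes from one model, and that mechanism is untested.

Keep them awake instead. Weigh each mouse and acclimate it alone at 33 °C for about 90 minutes. Inject saline to measure the handling response, wait a fixed settling interval, then give CL at 1 mg/kg subcutaneously. Record for three hours. Subtract settled baseline energy expenditure (EE) from the mean over roughly 40–180 minutes, excluding injection spikes. Fit `induced EE ~ genotype * sex + body mass`, compare within each sex, and check activity.

Verify any deficit by measuring oxygen consumption in collagenase-digested brown fat at baseline and after successive CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). If those rates, depot mass, UCP1, and respiratory chain proteins are normal, look outside the fat.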